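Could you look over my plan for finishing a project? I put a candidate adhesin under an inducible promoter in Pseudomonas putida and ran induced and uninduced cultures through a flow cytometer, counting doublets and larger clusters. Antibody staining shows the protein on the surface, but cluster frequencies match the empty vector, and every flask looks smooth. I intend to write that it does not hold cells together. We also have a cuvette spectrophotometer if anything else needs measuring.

Your cytometer counts clusters that formed in suspension and survived the fluidics. It can miss attachments that require packing, so test those first.

1. Grow both strains, with and without inducer, to late exponential phase. Adjust to OD600 0.5 in medium.
2. Spin 5 mL in matching 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C.
3. Keep each pellet intact beneath its supernatant. This matters most, because resuspending it erases the signal.
4. Roll at 33 rpm at room temperature. At 0, 30, 45, 60, 90 and 120 minutes, take 300 µL from the top, dilute by a fixed factor and read OD600.
5. Finally, resuspend completely and compare total OD to check for unequal growth or lysis.

Compare areas under the curves from at least three independent experiments by ANOVA and Tukey's test. A smaller area specific to the induced adhesin strain suggests cohesion, although packing or tube adhesion could contribute.

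These settings have had little testing, so first adjust the spin and timing until your control disperses gradually.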